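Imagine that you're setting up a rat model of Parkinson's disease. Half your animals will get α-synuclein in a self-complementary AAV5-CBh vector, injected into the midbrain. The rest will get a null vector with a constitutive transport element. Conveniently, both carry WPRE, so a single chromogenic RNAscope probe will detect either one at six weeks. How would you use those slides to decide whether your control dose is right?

Most of you would compare how dense the staining is. Do that, and you'll find the null looks underdosed. Give one and a half times as much, and it still looks underdosed. Down the microscope it appears as dots, while the α-synuclein vector's signal seems to fill more of the cell.

Why? We don't yet know. Perhaps RNA without a full open reading frame stays in the nucleus or breaks down quickly. Perhaps the transport element or the noncoding insert lowers RNA levels. Or perhaps the preparation really is less potent. Notice that only the last of these means you transduced less, and an RNA stain alone won't tell you which you have.

And please don't add vector just to be safe. You get some gliosis at that higher dose, though we can't say it is more than the matched dose produces.

So here is what you do. Begin with droplet digital PCR on both stocks, see that replicate dilutions give consistent answers, and match the titers. Now you know your input. The slides will still differ.

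Next, look at where the signal goes. Does it cover the target? Does its reach follow the dose? By eye, at least, a higher null dose shows up in the spread even while the density stays low.

A feeble preparation could slip past that check, so there's one more. Inject a few rats at matched titers, collect them before neurons start dying, and put the WPRE signal next to a measurement of vector DNA in the tissue. The same amount of DNA points to the same delivery, although it can't promise that each genome is working.

Then decide. If DNA and signal both agree, you can use density for that pair at that time. If the null has less DNA, go back to your lot and your injection. And if it has the same DNA with weaker signal, hold your dose and stop reading density as delivery.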